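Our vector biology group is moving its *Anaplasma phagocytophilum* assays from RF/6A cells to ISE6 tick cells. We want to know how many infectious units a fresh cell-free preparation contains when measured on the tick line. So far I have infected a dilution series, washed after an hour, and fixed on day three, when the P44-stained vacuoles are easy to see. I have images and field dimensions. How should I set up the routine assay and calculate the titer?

First find out when your tick cells begin releasing bacteria. Once that happens, original vacuoles empty and progeny found new ones, so your day-three images may not reflect the inoculum. The onset in RF/6A cells is around 18 h, but that timing is not established for ISE6.

Infect and wash a pilot culture, then transfer its supernatant to fresh cells every hour. Stain those recipients later. The first collection that transmits infection marks the onset of release.

In the routine assay, add chloramphenicol about two hours before that time and keep it present until fixation. Exocytosis depends on bacterial protein synthesis, so the drug should hold the first vacuoles in place. Start with 105 µM (34 µg/ml), the RF/6A dose, and confirm that vacuoles are already countable and stay full. Empty vacuoles or clusters of single bacteria suggest a late or failed block.

Average four 40× fields with fewer than 50 DAPI- and P44-positive vacuoles each. Multiply by the well-to-field area ratio and fold dilution, then divide by the milliliters inoculated. Check that twofold dilutions halve the count.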